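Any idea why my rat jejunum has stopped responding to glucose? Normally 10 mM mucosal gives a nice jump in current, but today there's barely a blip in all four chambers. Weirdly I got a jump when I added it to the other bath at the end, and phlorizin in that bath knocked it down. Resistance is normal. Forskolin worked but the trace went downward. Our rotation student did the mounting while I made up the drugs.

The tissue is almost certainly mounted backwards, with the mucosa facing the bath you think is serosal. SGLT1 sits on the brush border, so a glucose response that phlorizin blocks tells you which bath the mucosa is facing. Reversed tissue also explains the downward forskolin trace, because chloride is being secreted in the opposite direction relative to your electrodes. With normal resistance and both responses present, the tissue itself sounds healthy.

Swapped leads or a polarity setting would invert forskolin, but wouldn't change which bath glucose works from. As a check, look at the late glucose response, which should also have gone in the opposite direction to usual. Then ask the student to show you which way they faced the mucosa. With all four affected, they probably just learned the convention backwards, or the sliders went in the wrong way round.

For the next run, identify the mucosa under a dissecting scope. It is velvety with villi, whereas the serosal side is smooth and shiny. Mark the mucosal side on both the sliders and the chambers, and check the first mount together. After 20 to 30 minutes of equilibration, add 10 mM mucosal glucose with 10 mM serosal mannitol for osmotic balance, and you should have your usual jump within a few minutes. Rinse the chambers well beforehand so that no phlorizin or forskolin carries over.

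I'd repeat today's experiment with fresh tissue, since remounting tends to damage the edges and these pieces have already seen drugs. The baseline resistance is probably usable, but flipping the sign won't rescue the rest, because any side-specific additions reached the wrong surface. If your serosal buffer normally contains glucose, the brush border saw that from the start too, so exclude the baselines as well.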